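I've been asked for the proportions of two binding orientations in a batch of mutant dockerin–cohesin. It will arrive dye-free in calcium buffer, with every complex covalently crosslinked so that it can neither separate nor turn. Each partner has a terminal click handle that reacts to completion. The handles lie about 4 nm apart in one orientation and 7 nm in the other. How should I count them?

Overlapping peaks would be the usual objection to single-molecule FRET, but those distances are easily resolved. I would, though, be using labelled molecules to describe unlabelled ones, and a probe can change which arrangement its carrier adopts. One fluorescent lipid seems to enter nanoparticle cores during mixing, probably pulled by charge, when it was meant to mark their surfaces. Similarly, a terminal dye can disfavour one dockerin orientation and make a weak mutant look fully blocked.

But that requires the partners to choose an orientation with the dye present. Mine will already be locked, and complete labelling means neither population gets left out. Ordinary FRET will do. I'll attach donor and acceptor, remove free dye, select complexes carrying both, and report the two peak areas as this batch's proportions.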